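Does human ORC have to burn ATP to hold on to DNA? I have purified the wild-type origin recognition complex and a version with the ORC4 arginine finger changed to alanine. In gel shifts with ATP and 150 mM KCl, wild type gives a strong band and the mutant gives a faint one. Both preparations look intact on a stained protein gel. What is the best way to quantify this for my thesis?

A faint shift from an arginine-finger mutant can reflect a binding defect separate from its inability to hydrolyse ATP. Yeast Orc4-R267A appears normal in gentle footprinting, yet misses the roughly sevenfold boost from ATP in stringent gel shifts. Evidence for the human substitution points the same way, though you should measure the size yourself.

Your most useful addition is wild type with ATPγS, which fills the nucleotide site but turns over slowly. Run each complex with ATP, with ATPγS and with no nucleotide, pretreating that last mixture with apyrase. Add an ORC1 Walker A control, and leave out CDC6 and MCM2–7, which the analogue also inhibits.

Quantify the single-complex band as shifted/(shifted + free), relative to wild type with ATP on that gel. Then take each protein's ratio with and without ATP. Below saturation, a value around one means it no longer responds.

If wild type binds well with ATPγS, you cannot blame your faint band on missing hydrolysis. For long incubations, confirm that little analogue has been hydrolysed.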